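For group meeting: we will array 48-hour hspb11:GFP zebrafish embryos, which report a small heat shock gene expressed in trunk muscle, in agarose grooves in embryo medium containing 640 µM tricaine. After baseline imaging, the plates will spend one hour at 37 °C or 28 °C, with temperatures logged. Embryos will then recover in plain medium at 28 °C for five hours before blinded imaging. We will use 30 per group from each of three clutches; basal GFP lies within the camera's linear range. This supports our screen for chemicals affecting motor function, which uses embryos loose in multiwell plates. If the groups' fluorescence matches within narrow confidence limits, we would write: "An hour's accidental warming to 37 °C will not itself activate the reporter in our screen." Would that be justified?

The proposed sentence rests on a negative result, so the test must be able to reveal any activation that would occur in the screen. Ninety embryos per group across three clutches, blinded imaging and narrow confidence limits address precision. Temperature logging will show whether the plates reached 37 °C, five hours allows GFP to accumulate and mature, and a baseline within the linear range leaves an increase detectable.

The remaining differences from the screen are the grooves and the tricaine. Both groups share them, so neither should create a spurious difference, but either could remove a real one. Besides holding embryos still for imaging, tricaine blocks the sodium channels that drive motor activity, and so suppresses contraction and the accompanying calcium signals in the very tissue being measured. As described, it remains present throughout the warming.

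That matters because a muscle stress gene need not respond to temperature alone. Its use in a motor function screen suggests that this reporter responds to muscle activity. Loose embryos at 37 °C may swim or contract abnormally, inducing hspb11 through a route that anaesthetized embryos lack. Recovery in plain medium would not restore that route, since the heat has gone by the time movement returns. Such induction is only a possibility, but this design could miss it however tight the confidence limits were.

Matching fluorescence would therefore show only that warming did not activate the reporter in anaesthetized embryos at that time point, and the sentence would not be justified. The hour at 37 °C or 28 °C should be run with embryos loose in the screen's multiwell plates, without tricaine. After baseline imaging, wash out the anaesthetic and let movement return before warming begins.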